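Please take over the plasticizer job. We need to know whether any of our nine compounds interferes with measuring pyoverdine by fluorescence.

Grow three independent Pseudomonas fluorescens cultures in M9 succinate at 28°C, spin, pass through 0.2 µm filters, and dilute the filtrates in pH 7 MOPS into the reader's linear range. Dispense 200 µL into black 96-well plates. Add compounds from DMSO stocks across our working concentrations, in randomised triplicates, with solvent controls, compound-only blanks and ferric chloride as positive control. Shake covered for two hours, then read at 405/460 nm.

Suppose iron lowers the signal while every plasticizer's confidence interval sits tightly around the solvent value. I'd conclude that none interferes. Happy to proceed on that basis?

A flat result is only informative if the pyoverdine is still able to respond when the plate is read. In M9 succinate without added iron, most should be secreted and remain in its fluorescent, iron-free form. After filtration, there are no cells to make more, take it up or degrade your compounds. It then sits covered for two hours at pH 7, so pH drift, evaporation and bleaching should be slight and shared by the solvent controls. Quenching by ferric chloride would confirm that the signal comes from responsive pyoverdine.

The plasticizers have a less comfortable transfer. On leaving DMSO for water, the more hydrophobic ones may form droplets or stick to the plate, leaving less dissolved than you added. That would undermine a claim that they cannot interact with pyoverdine, but you are asking whether adding them at working concentrations disturbs the reading. Similar partitioning would occur in that measurement, and any important scattering or absorption would show up here. Two hours should be ample for binding or quenching.

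A compound's own fluorescence could conceal a loss of signal, but your compound-only blanks would reveal it. Detector saturation or overly concentrated pyoverdine could also hide an effect, which dilution into the linear range addresses. Plasticizers might alter pyoverdine production in living cultures, but that would be a biological effect, and removing the cells properly separates it from measurement interference.

I am happy to go ahead as planned. If iron lowers the signal, the blanks are quiet and every interval sits tightly around the solvent value, I would be quite confident that the risk of meaningful interference from any of the nine is low at these concentrations and under these reading conditions.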